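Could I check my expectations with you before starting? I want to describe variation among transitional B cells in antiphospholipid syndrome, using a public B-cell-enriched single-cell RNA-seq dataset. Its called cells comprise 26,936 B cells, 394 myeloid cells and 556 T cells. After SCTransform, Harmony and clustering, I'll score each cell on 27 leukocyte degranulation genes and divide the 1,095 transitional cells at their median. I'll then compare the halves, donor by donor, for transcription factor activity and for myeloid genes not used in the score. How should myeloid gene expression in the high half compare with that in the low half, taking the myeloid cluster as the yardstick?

Only 394 of your 27,886 cells are myeloid, about 1.4%. That matters because a B cell captured with a myeloid cell would score high and carry other myeloid genes too. Could such doublets fill your high half? If roughly 5 to 10% of barcodes hold a second cell, and 1.4% of those partners are myeloid, I get one or two among 1,095 transitional cells. Even if all of the roughly 20 to 40 expected across the dataset landed in that cluster, they would be a small minority of your 550 or so high scorers. So doublets won't drive the split.

I'd expect myeloid genes outside the score to be low in both halves, far below the myeloid cluster, with the high half similar or slightly higher. Many degranulation genes serve ordinary vesicle and lysosome functions in B cells, and a median split always produces a high half, so scoring high needn't imply myeloid identity. Go ahead with the comparison within donors, and read any consistent shift as modest variation among B cells.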